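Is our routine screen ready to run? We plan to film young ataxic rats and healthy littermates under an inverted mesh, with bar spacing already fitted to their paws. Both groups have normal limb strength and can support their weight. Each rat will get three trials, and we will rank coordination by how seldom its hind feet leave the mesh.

An ill-fitting mesh would be the first thing to ask about, but you have sized yours already.

I am less comfortable with a ranking that rewards holding on. An individual with poor balance probably dares not abandon any support, so it can earn a spotless record by attempting little. Your ataxic rats could do just that and outrank their more adventurous littermates.

In mice, on limited evidence, hanging by the forelimbs alone can indicate better motor function, while ataxic animals keep their hindpaws fixed and pause briefly. For rats this is only a suspicion, so run a pilot first. Have someone blind to genotype count hindlimb releases apart from missed grasps and falls, and time pauses of about 1 s or more. Test the same rats on a beam, and calculate Spearman correlations within each genotype. If releases reflect ability, frequent releasers should misstep less. Treat releases as failures only if they go with poor crossings or early falls.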